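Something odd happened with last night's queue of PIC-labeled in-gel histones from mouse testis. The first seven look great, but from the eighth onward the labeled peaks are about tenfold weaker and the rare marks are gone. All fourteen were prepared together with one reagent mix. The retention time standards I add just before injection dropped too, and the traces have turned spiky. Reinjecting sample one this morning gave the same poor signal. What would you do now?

I would check the electrospray first, most likely for a fouled or partly blocked emitter. The standards dropped and a previously good sample now fails, so your labeling isn't the cause. Pause the queue and freeze the samples.

Compare the pressure traces and retention times for runs seven and eight, and watch the tip with the flow on. If it sputters or grows droplets while retention is unchanged, replace the emitter. Higher pressure also suggests a blockage. If a new tip still sputters, check its position and the high-voltage contact.

If pressure is low or erratic and peaks are late, look for a leak or trapped air instead. Check the solvent levels, remake suspect fittings and purge the pumps. If the spray becomes steady but stays weak, infuse calibrant. A good signal points back to the LC or nanospray setup, while a poor one calls for cleaning the inlet capillary, then service if that fails.

Once two QC digest injections look normal, reinject sample one and compare it with its original run. Then rerun eight through fourteen, or all fourteen in random order if volume allows. Discard the weak runs, since the lost rare marks bias the percentages.

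Before reloading, spin the samples hard and transfer them to fresh vials, especially eight, because gel fragments can cause another blockage.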